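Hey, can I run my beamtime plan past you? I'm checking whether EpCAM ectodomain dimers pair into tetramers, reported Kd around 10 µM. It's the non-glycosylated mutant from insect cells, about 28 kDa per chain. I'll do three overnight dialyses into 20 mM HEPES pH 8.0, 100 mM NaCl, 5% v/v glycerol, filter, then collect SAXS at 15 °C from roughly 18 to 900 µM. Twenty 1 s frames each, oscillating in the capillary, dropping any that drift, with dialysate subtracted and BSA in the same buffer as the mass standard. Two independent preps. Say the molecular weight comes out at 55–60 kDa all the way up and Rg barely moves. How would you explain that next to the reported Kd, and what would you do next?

I'll first work out what that Kd predicts. Taking your concentrations as chains, a 10 µM dimer–tetramer equilibrium puts roughly half the mass in tetramers at 18 µM and 90% at 900 µM. The apparent mass should climb from about 83 to 106 kDa, with Rg rising too.

Could I lose tetramers on the way? Dialysis retains them and the filter passes them, and reversible tetramers would re-form anyway. Filtering could remove some protein, so I'd use concentrations measured afterwards, but the loss would have to approach half to make tetramers read as dimers. In the capillary, radiation damage usually raises the apparent mass, and drifting frames are discarded.

Next I think about the glycerol, which accompanies the protein throughout. At 5% it lowers contrast modestly, but dialysate subtraction removes its background and BSA in the same buffer largely cancels the contrast change. It could nudge the equilibrium, but hiding tetramers at 900 µM needs a weakening of a hundredfold or more, which is implausible for so mild an additive.

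Finally, scattering becomes a mass. Repulsion at about 25 mg/ml could depress forward scattering by perhaps tens of percent. It is negligible at 0.5 mg/ml, though, where I should already see plenty of tetramer, and it would hardly cancel association across a fiftyfold range while also holding Rg steady.

So I'd read this as a stable dimer that doesn't appreciably form tetramers in this buffer, with any Kd roughly millimolar or weaker. The reported value doesn't describe this construct under these conditions. It may reflect glycans, the transmembrane region, detergent or aggregation, so I'd check what material and method produced it. Then I'd fit the curves to dimer and dimer–tetramer models to set a limit, confirm by analytical ultracentrifugation, and test glycosylated ectodomain and full-length protein in membranes, where confinement could still favour weak contacts.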